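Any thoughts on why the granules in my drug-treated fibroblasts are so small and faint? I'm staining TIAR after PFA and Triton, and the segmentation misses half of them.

My best bet is that TIAR is underselling your granules. Much of it is nuclear, so modest cytoplasmic puncta have poor contrast. Costain for G3BP1 and eIF3b, and run your drug beside untreated cells and an arsenite control (0.5 mM, 45 minutes). That one experiment should separate the main possibilities.

If G3BP1 is crisp where TIAR is faint, segment on G3BP1 and measure the other markers within those objects.

If arsenite looks good but the markers are weak with the drug, the granules are probably really small, as many drug-induced ones are. Try a few doses at 1, 2, 4 and 8 hours. They could also be different assemblies, since some compounds, such as madrasin, induce small G3BP1 puncta that lack eIF3b and resist cycloheximide. Adding cycloheximide (50 µg/ml) for the last 30 to 60 minutes should dissolve canonical granules. If yours persist and lack eIF3b, call them "stress-like granules", however well they segment.

If even arsenite looks poor, work on the staining. Use fresh 4% PFA for 15 minutes, limit Triton to 0.1% for 5 to 10 minutes, and titrate the primary overnight at 4°C. Fix straight from warm medium, since granules can start dissolving during drug-free washes. Cold methanol after PFA is a useful fallback.

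For segmentation, image at 60x with a short z-stack, mask out nuclei before thresholding, and apply a top-hat filter or spot detector sized to the granules. Bright nuclei often push automatic thresholds too high, so masking alone may recover many. Check the settings against hand counts and untreated cells, then hold them constant.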